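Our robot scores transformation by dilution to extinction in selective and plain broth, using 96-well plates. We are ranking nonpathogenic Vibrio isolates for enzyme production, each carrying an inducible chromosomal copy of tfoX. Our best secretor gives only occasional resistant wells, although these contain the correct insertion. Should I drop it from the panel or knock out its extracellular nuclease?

The telling detail is that you get real but rare recombinants while inducing only tfoX. Wherever that gene sits, DNA uptake also needs QstR, whose supply often depends on quorum sensing and varies between isolates. Your ranking may partly reflect that supply, which a nuclease knockout would not restore.

Before either decision, introduce an inducible tfoX-qstR operon on a plasmid. Compare it with tfoX-only and empty plasmids, remembering that the empty control still has chromosomal tfoX. Include a strong transformer, and use 300 ng of donor with strain-matched 3 kb arms throughout. Divide the most probable number of resistant cells by that of viable cells, and compare replicate log frequencies. Treat wholly negative series as below detection.

A weak strain can gain 100-fold, though evidence is too sparse to predict yours. Strong or completely negative strains may not move.

If yours stays weak, check a LuxR-responsive reporter in dense culture, and consider luxO deletion only if it is dim. Pursue the nuclease once competence transcripts are shown to induce normally.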